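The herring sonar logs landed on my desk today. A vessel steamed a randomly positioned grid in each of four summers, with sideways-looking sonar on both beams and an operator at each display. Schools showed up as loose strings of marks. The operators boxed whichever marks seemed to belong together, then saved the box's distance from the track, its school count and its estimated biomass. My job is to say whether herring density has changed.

I should sum schools and biomass by distance from the track before fitting any detection curve, and use a strip transect wherever those sums are flat.

My reason is the boxing. An aggregation lying across the track appears on two displays and may get two boxes, while the same aggregation far abeam gets one. Boxes would then grow scarcer and heavier with range without any herring being lost. A curve with a box-size covariate could fit beautifully and still inflate biomass by the biomass-weighted mean of 1/p, where p is fitted detection probability. The sums don't depend on how many boxes were drawn.

I'll make equal-width bands and plot box count, schools per box, total schools and total biomass, for each summer and all together. If I can recover the positions of single marks, I'll use those.

Sonar can really lose targets with range, and beam coverage varies too, so I can't presume flatness or borrow someone else's width. I'll bootstrap transects to see whether a few giant boxes could be propping up the outer bands. If the totals sag, I'll pull the boundary in or fit detection to single schools, with school biomass as a covariate.

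Over a flat range of half-width w, density is the enclosed biomass divided by 2wL, where L is track length searched. I'll take intervals from the transect bootstrap and repeat with smaller w. Keeping whole boxes that cross the edge is tolerable for a consistent index, though it overstates absolute density.

To compare summers, I'll calibrate operators on independent estimates of the same schools and their counts on shared watches. Then I'll fit log-link models: gamma for biomass per box, and Tweedie for box counts, offset by log effort and log operator efficiency. I'll choose sea-condition terms by AIC, inspect simulated residuals and give sparse strata random space-time interactions. The index is the area-weighted sum of the two predictions' product at common conditions, carrying both errors. It stays relative, since I don't know what share of the herring the beams reach.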